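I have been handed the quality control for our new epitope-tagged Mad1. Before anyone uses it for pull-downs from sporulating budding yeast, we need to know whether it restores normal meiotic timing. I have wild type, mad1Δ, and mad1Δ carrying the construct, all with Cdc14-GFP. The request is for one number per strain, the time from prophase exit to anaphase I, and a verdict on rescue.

My negative control is the difficulty. Like mad2Δ, mad1Δ often releases Cdc14 before the kinetochores split, so I would call anaphase too early. It also reaches metaphase late and leaves quickly, so a single total could make a dead construct look functional.

I will rebuild all three strains with Rec8-GFP replacing Cdc14-GFP, plus Mtw1-tdTomato. Then I will time kinetochore reclustering to splitting, and splitting to the sudden, lasting drop in bulk Rec8, checking that this drop accompanies poleward separation. I will claim rescue only if both intervals match wild type.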